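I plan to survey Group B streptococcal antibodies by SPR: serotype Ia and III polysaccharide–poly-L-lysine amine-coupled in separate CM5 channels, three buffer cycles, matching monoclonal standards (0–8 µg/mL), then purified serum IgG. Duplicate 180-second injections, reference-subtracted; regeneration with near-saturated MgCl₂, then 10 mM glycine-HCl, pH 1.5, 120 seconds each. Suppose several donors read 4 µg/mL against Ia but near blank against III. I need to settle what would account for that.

Let's draw the two channels side by side. Each donor's IgG passes over both, so a poor purification or wrong dilution would lower both readings. We need something specific to either the antibodies or one surface.

We should first ask whether regeneration wears out the III surface. Both capsules carry acid-labile terminal sialic acid, and the main type III epitope depends on it for its conformation. Since the standards run first, later damage could leave us with a good curve and falsely low donors. But to turn 4 µg/mL into a near blank, we would have to lose roughly nine-tenths of the III response while Ia kept working. Stripping sialic acid normally takes dilute acid at around 80 °C for about an hour. At 25 °C, fifty cycles give us only 100 minutes at pH 1.5, which I would roughly estimate removes a few percent at most. Magnesium chloride disrupts binding without cleaving the sugar or its covalent attachment, and the initial buffer cycles, if they include regeneration, should clear loosely held material. Some drift is plausible, but selective erasure is unlikely.

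Next, could the Ia signal be IgG sticking to poly-L-lysine, which a bare reference channel would not correct for? We have the same linker in the III channel, and that reads near blank. The two surfaces would have to differ greatly in exposed linker for stickiness to explain the result.

So our likeliest explanation is that these donors really have anti-Ia IgG and little anti-III IgG. Natural anticapsular antibody is largely serotype-specific and varies with exposure, so this is an ordinary pattern. We would report 4 µg/mL in monoclonal equivalents, corrected for any dilution, and III as below the quantification limit. A mid-range III standard repeated at the end of the run would confirm that the surface held up.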